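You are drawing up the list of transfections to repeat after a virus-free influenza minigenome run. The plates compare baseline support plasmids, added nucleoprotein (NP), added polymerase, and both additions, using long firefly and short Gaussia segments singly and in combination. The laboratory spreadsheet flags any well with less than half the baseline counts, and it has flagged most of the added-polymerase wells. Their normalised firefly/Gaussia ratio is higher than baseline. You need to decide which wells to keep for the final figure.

**Likely cause.** The low counts may be real. Polymerase added without NP can reduce expression, particularly from the longer segment. Repeating these wells until they look bright would bias the figure.

**Action.** Suspend the cutoff for this condition. Check that parallel baseline wells performed normally, that replicates agree and, if available, that a control expressed independently of the viral polymerase is normal. Gaussia cannot serve as that control, because it competes and responds to the treatment. Keep wells that pass, and repeat those that fail.

**Reporting.** Plot each raw signal divided by its matching baseline signal. Beside it, show R = (combined firefly / combined Gaussia) / (single firefly / single Gaussia). A fall in single firefly can inflate R, so label a condition as rescued only if raw firefly rises in the combined wells. This is most likely where polymerase and NP increased together. Mark R as unreliable wherever firefly nears background.

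**Limits.** The pattern is known from one system and may vary with cells and doses. Set future cutoffs for each condition from your own replicated pilots.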